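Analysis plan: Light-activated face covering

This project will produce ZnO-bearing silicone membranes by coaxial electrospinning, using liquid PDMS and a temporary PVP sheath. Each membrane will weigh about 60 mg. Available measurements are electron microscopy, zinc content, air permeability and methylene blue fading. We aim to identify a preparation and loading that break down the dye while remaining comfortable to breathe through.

A ranking based on fresh fiber images and dye fading could select an airtight membrane. ZnO spun in the sheath can leave fused silicone after washing, even at about 1 wt% retained, and that film can still degrade dye.

All candidates will therefore receive ZnO after collection on mesh at 100 °C, 24 hours of curing at that temperature, and three ethanol rinses. Each will sit in 24 mL of isopropanol containing 0.1, 0.25 or 0.35 mg/mL ZnO, supplying 4, 10 or 14% of its mass. Grafting will use 365 nm light at 5 mW/cm² for two hours, followed by rinsing and drying.

The first endpoint will be airflow through finished membranes, judged against 80–180 L/(m²·s) at 100 Pa, with microscopy to detect fusion. Several plain mats will establish spinning variability. Only breathable candidates will advance to dye testing against irradiated, particle-free controls. We will choose the lowest adequately active loading and assess filtration separately. Because support for this route is narrow, we will confirm the choice in a fresh batch.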